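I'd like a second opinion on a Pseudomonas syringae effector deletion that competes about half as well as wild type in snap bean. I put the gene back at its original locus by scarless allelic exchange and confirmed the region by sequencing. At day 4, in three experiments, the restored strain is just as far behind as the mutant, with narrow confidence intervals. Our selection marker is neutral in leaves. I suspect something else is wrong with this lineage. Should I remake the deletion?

Yes, remake it. An early failure to rescue can mislead when the gene is supplied on a plasmid. There, recovery may emerge only late in the population plateau, possibly because dosage or expression differs from normal, and you would sample out to about two weeks before judging.

Your gene is back at its own locus, with its original copy number and regulatory sequences. If the deletion were the only relevant change, the restored strain would simply be wild type and should compete normally on day 4. A later harvest would not explain away the deficit you already see.

Finish the usual analysis. Divide each leaf's test-to-wild-type ratio by the inoculum ratio, take logs, and report the restored strain's difference from the mutant and from zero, with confidence intervals. Then sequence the genomes of the parent, mutant and restored strain, looking for a change shared by the last two. Build two independent deletions from a fresh parental stock and compete them at day 4. Attribute the phenotype to the effector only if it recurs and restoration removes it.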